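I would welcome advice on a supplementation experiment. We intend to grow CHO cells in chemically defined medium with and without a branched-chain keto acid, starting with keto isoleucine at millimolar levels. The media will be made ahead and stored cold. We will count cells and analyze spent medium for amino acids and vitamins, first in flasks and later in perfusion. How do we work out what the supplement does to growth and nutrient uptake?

Analyze both finished media before they meet cells. In one defined CHO formulation kept at 4 °C, 10 mM keto isoleucine takes away around two-thirds of the riboflavin LC-MS signal. Spent medium alone cannot distinguish such a loss from consumption. The figure is approximate and belongs to that formulation, so you need your own numbers.

1. Prepare cell-free medium with and without your dose. Divide each between a foil-wrapped container and one that sees your normal lighting.

2. Sample immediately and at the end of your usual storage period. Quantify riboflavin by standard addition: spike portions of each sample with known amounts, plot signal against added concentration, and read the magnitude of the concentration-axis intercept. This allows for the media affecting the signal differently.

3. If riboflavin drops only in the exposed containers, try protecting the medium from light. If it drops under foil too, try adding the keto acid immediately before use, or bring riboflavin back to the control level. Assay again to learn whether the gap has closed.

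4. Base uptake on each culture's own concentrations. Flasks need their own starting values. At perfusion steady state, use q = D × (Cin − Cout)/Xv, with perfusion rate D, measured inlet and outlet concentrations Cin and Cout, and viable cell density Xv. Estimate the loss rate in cell-free medium under culture conditions, and subtract it from the numerator.

5. If growth differs between media with unequal riboflavin, repeat the comparison at equal levels. A gap alone does not explain poor growth, since CHO cells can grow normally after exhausting riboflavin during a fed-batch, although passaging without it can kill them. A difference that survives matching is independent of the shortage.

Alter the recipe only if you find a gap. If riboflavin agrees throughout use, run the comparison as you intended.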